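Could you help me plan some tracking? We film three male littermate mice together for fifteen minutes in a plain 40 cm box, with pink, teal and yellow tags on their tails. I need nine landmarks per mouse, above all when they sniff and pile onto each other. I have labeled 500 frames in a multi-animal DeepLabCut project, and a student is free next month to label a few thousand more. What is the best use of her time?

Have her restructure the labels you already own before making more. Multi-animal mode drops keypoints when it has to assemble overlapping bodies, and thousands of extra frames are unlikely to change that. Your tags allow a single-animal project, which predicts every point and can recover more correct ones in a pile.

1. Start a project with `multianimal=False` and 27 parts, named `pink_nose`, `teal_nose`, `yellow_nose` and so forth. Keep skeleton links inside each mouse.
2. Transfer your annotations to those names, checking each against the tag color.
3. Train, then add contact-rich batches of about 200 frames until held-out accuracy stalls.
4. Hand-label separate crowded and uncrowded scenes. For each mode, find the fraction of all those points recovered with the right identity, landmark and location. Scoring only the points a model returns would conceal its omissions.
5. Screen for jumps and stretched bodies, and cut intervals when a mouse is out of the box, as it will still be predicted.

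Do keep step 4, because the evidence is modest and does not cover newer models built for crowds.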